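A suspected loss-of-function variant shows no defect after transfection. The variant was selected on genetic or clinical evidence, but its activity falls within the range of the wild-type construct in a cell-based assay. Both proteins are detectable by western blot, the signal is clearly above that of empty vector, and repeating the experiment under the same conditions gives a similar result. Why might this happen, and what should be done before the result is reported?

Most often, overexpression hides a partial defect, because excess protein saturates the readout. Repeating the same conditions cannot reveal this. Work through the possibilities in this order:

1. The assay is saturated. Titrate both plasmids over a 30-fold range, keeping total DNA constant, and use submaximal stimulus or substrate and earlier readings. Compare activity at matched protein levels on a quantitative blot. Including a known partial-loss variant is the quickest test of sensitivity.

2. The construct bypasses the defect. A cDNA misses effects on splicing and usually nonsense-mediated decay, so examine patient RNA or use a splicing minigene.

3. The relevant function or context is missing. Test localisation, another output or a more appropriate cell type, with an endogenous knock-in as the fallback. Protein-production lines such as HEK293 EBNA can make a defective receptor look normal in both signalling and surface expression, possibly by folding it better than other cells do. If you used one, confirm the result in non-production cells, preferably disease-relevant ones, with the same readout and timing.

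4. The plasmid is wrong. Sequence the preparation actually transfected, which is cheap enough to do straight away.

5. The variant is benign. Revisit population frequency, segregation and other candidates, especially if the original evidence was thin.

If activity remains normal in appropriate cells, under conditions that separate known pathogenic from benign controls, report that no defect was detected in this assay, stating the cell types, expression level and function tested. Without that validation, the result should not count as evidence that the variant is benign.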